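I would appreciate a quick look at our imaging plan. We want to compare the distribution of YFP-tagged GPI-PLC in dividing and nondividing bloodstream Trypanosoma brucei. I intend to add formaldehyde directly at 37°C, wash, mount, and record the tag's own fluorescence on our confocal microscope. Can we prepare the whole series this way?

Yes, you can. Warm fixation causes trouble when proteins beneath the surface coat, including GPI-PLC, are detected with antibodies. That staining disappears even with Triton, which is why such experiments call for chilling, pelleting, resuspending and fixing at 0°C. Your signal comes from YFP itself, so no antibody has to reach or recognize an epitope.

Keep fixation time and confocal settings constant, and include untagged cells to measure autofluorescence. Go ahead and fix the series at 37°C.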